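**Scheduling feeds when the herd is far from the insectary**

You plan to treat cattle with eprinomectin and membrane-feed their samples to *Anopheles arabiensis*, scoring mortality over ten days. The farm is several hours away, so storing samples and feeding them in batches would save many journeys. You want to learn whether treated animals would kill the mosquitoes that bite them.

Most people would freeze plasma, feed it later, and accept the result if the mosquitoes engorged and the controls lived. Those checks can pass while the answer is wrong. With ivermectin spiked into human plasma, feeding and drug-free survival resemble those on blood, yet near the LC50 fewer *An. dirus* die, and more *An. minimus*. That pattern isn't established for eprinomectin, treated cattle or *An. arabiensis*, so take these steps as your starting point and import no correction from another species.

1. **Feed fresh whole blood wherever possible.** This matters most. Avoid freezing it, as under a fifth of *An. dirus* and almost no *An. minimus* accept thawed blood.

2. **Fix the adult diet.** Offer 5% multivitamin syrup with 5% sucrose for only 48 hours after emergence, followed by 10% sucrose. Skip the syrup if controls do well without it. Continued syrup makes *An. dirus* less susceptible to ivermectin.

3. **Prepare a candidate if storage is unavoidable.** Try first plasma frozen at collection and combined with fresh, compatible red cells to a hematocrit of 0.35. Its equivalence to fresh blood is unproven. The meal concentration is plasma concentration × (1 − 0.35), so 20 nM plasma gives 13 nM.

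4. **Make matched test meals.** Adapt the ivermectin recipe: dilute the DMSO stock in human AB-positive plasma in amber glass, then add one part to 99 parts of each undosed meal. Aim for the same final concentration, near the LC50 for your drug and colony.

5. **Calibrate.** Divide a single *An. arabiensis* cohort between fresh cattle blood and the candidate, include drug-free controls for both, and compare ten-day mortality across three replicates.

Rely on stored samples only once that calibration supports them. Until then, make the journey and feed the blood fresh.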